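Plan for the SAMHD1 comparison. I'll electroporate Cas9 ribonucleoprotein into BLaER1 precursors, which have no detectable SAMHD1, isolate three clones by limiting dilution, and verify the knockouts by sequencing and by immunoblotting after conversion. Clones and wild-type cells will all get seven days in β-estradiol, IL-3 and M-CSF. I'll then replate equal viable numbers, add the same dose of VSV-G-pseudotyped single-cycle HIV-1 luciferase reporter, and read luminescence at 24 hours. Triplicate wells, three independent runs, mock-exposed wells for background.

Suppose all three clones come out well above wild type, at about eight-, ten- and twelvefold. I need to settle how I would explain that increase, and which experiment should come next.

SAMHD1 hydrolyses dNTPs. It appears as BLaER1 cells convert into non-dividing, macrophage-like cells, where it keeps dNTP pools too low for efficient reverse transcription. VSV-G bypasses the usual entry receptors, and the reporter cannot spread, so luciferase reflects one round of entry, reverse transcription, integration and expression.

A clonal quirk is unlikely to give eight- to twelvefold increases in all three clones. The precursors also lack detectable SAMHD1, so its loss should have exerted little selection during cloning, and conversion, viable numbers and dose are matched.

I would explain the roughly tenfold increase as relief of SAMHD1 restriction, most likely through higher dNTP levels and more efficient reverse transcription. Luminescence alone does not locate the step.

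Next, I'll restore wild-type or catalytically inactive SAMHD1 to the knockouts at near-normal levels, alongside empty vector, and measure dNTPs, late reverse transcripts and luciferase after conversion. If the explanation is right, only the active enzyme will bring all three back towards wild-type values.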